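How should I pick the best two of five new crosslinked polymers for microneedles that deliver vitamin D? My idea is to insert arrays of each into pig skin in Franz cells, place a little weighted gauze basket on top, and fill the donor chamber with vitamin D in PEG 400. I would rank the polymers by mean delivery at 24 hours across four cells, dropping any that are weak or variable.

Check retention before ranking. Under PEG 400, a light, loose basket can leave hydrogel needles displaced and unswollen, giving zeros alongside good cells. If your polymers do likewise, you could discard your best. A rigid open grid clamped over a 0.5 mm spacer keeps most arrays seated, although new polymers may need different clearance. For each polymer, try several baskets and several grids, inserting identically, and look for embedded needles on dismantling. Switch if baskets lose arrays and grids hold better. Then choose your two from cells with embedded needles, repeating any that come loose.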